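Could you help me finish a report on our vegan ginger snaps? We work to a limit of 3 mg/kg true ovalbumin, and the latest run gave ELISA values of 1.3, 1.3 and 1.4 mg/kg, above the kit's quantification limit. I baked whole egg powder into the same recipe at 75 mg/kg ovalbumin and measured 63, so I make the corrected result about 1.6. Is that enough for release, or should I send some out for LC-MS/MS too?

Please keep the run on hold. Your 84% recovery describes a heavily dosed biscuit. Near 3 mg/kg, you may recover only 35–40%, making the content twice your estimate, however well replicates agree. Your mean divided by the limit is about 44%, and any recovery below that fails. Those low recoveries aren't established across kits and recipes, so measure yours.

1. Make a dilute egg premix and add it to dough, aiming for 1.5, 3, 6 and 15 mg/kg. Include a blank and bake normally.
2. Divide the ovalbumin added by each batch's baked weight to assign true contents.
3. Extract every level several times together with your samples.
4. Plot true content against mean reading, join adjacent points with straight lines and read off your sample, staying at or above the lowest dosed reference.
5. Verify the plot with a separately prepared 3 mg/kg batch. Release only if your run reads lower than that batch by more than the measurement uncertainty.

Routine LC-MS/MS may not detect so little ovalbumin, so ask about its detection limit in biscuits first.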